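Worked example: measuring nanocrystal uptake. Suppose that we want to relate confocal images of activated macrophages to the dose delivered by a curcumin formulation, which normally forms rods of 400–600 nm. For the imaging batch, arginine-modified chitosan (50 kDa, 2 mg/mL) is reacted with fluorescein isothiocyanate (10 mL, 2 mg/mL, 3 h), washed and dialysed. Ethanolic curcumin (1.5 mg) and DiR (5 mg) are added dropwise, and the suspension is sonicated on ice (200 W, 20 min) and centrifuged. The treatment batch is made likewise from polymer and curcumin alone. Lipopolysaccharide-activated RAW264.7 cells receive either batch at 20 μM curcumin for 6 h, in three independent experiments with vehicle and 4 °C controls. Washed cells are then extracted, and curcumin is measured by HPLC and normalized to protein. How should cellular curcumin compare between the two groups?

Equal curcumin concentrations should give equal uptake only if the two batches present the drug in comparable particles. A trace label would usually satisfy that condition, so the first step is to check the quantities. Here, 5 mg of DiR accompanies 1.5 mg of curcumin, making the dye about 77% of the hydrophobic material by mass. That is roughly 4.9 μmol of DiR against 4.1 μmol of drug. Even if only a tenth of the dye were incorporated alongside all the curcumin, it would form a quarter of the core.

DiR is a cation with two eighteen-carbon chains and cannot fit into a curcumin lattice at that level. It is likely to disrupt crystal growth and give mixed, dye-rich particles or aggregates with different size, shape and dissolution. These properties govern both settling onto cells and phagocytosis. If the feed ratio carries through, cells also receive roughly 24 μM DiR, which could itself disturb their membranes.

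The coating is a second concern. The 20 mg of fluorescein isothiocyanate can replace positively charged amines with anionic, aromatic groups, weakening colloidal stability and cell binding. The extent depends on the unstated polymer volume and the coupling yield, so this effect is less certain than that of DiR. Neither the vehicle nor the 4 °C control establishes that the particles are equivalent, although HPLC should faithfully report any difference in cellular curcumin.

The two groups should therefore not be expected to match. The imaging batch is effectively a different formulation, and its cellular curcumin will probably differ. The direction needs measurement, because aggregation can increase delivery by settling or reduce it by hindering internalization. The batch should be remade with DiR at roughly 1% of curcumin mass or less and lightly labelled polymer. Its size, rod shape, zeta potential and HPLC uptake should then be matched to the treatment batch before images are used to infer dose.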